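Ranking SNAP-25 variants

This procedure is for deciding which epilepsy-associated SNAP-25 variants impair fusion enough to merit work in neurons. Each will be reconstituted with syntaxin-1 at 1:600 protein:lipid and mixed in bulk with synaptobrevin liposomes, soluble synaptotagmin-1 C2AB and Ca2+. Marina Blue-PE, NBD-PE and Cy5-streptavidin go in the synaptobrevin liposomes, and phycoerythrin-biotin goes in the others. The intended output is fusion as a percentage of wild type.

1. Also prepare wild type and every variant with the probes reversed. With C2AB, reversal lowers both wild-type mixing signals, so your reference depends on labeling. Placement matters little with Munc18-1, Munc13-1, NSF, αSNAP and Ca2+ together.
2. Match size, protein content and probe loading, so that only placement differs.
3. Record lipid and content mixing in both orientations, because lipid mixing alone never proves fusion.
4. Repeat discrepancies with fresh liposomes to exclude batch variation. If they persist, report both orientations, treat neither as fusion extent, and prioritize variants impaired in both.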